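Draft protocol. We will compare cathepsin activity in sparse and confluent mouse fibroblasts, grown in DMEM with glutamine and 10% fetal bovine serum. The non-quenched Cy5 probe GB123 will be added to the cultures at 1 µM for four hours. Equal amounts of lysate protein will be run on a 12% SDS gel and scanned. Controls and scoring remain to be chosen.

Comments. The readout reports the presence of a whole reagent, while the question concerns one part of it. Unless a control retains the other parts, their effects get counted as specific. In fly neurons, for instance, even a silencing RNA with no target can activate an energy sensor, possibly by engaging the silencing machinery, so flies without the RNA are a misleading baseline.

Your equivalent of the targetless RNA is a probe without a reactive warhead. Omitting it risks overstating activity and blurring the difference between densities.

This probe does label serum albumin without using its warhead, and the signal survives SDS-PAGE. Nobody has established why. Amend the draft as follows.

1. At each density, add a well with 1 µM GB125, the inactive amide analog.
2. Pretreat paired wells for one hour with 50 µM JPM-OEt or 0.1% DMSO.
3. Expect strong albumin near 66 kDa with both probes, even after inhibitor. The quenched probe GB119 would label it only weakly.
4. Quantify individually the 24–35 kDa bands that the inhibitor suppresses and GB125 fails to label.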